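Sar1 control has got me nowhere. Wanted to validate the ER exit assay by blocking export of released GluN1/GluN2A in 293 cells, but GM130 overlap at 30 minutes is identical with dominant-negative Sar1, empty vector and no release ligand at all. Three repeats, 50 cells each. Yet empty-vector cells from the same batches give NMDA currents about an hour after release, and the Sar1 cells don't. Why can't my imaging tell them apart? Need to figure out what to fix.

Your currents suggest that both release and the Sar1 block work, so my best bet is the readout. In 293 cells, GluN1/GluN2A can reach the surface without detectably accumulating in the GM130 compartment, making exported and retained receptors look alike. This may not hold in every setup, so check it in yours.

I'd work through these in order:

1. Measure surface delivery. Stain an extracellular epitope without permeabilising at 60 minutes, and divide background-subtracted surface signal by total receptor per cell. Signal in released empty-vector cells, with little or none in the other two groups, validates your block.

2. Check whether your cargo gives a Golgi peak. Fix at 0, 10, 20, 30, 45, 60 and 90 minutes, with GluN1/GluN3A at 0 and 30 minutes as a positive control. If that rises while GluN1/GluN2A stays flat but reaches the surface, drop the GM130 readout.

3. If the control is flat too, the measurement may be dominated by ER packed around the Golgi. Reanalyse using a tight GM130 mask in single confocal planes, dividing background-subtracted receptor intensity by that in a surrounding ring. Exclude saturated cells and use a common, modest expression range. Next time, add an ER marker such as calnexin so you can correct for ER within the mask.

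4. If surface signal is weak, you may be mostly imaging unassembled subunit. Excess GluN1-1a or GluN2A stays in the ER regardless of release. Reduce the imaged subunit's DNA and supply its partner in two- to threefold excess.

A flat curve could reflect rapid transit, a small exported fraction or Golgi bypass, which is unproven. If the route matters, release all three conditions for two hours at 20°C in HEPES-buffered medium, keeping ligand out of the negative control. This holds conventional cargo in the trans-Golgi and TGN, so add TGN46 staining. Accumulation only in released empty-vector cells suggests your original signal was too small or brief.

Look at GM130 itself in the Sar1 cells, too. Prolonged ER exit block disperses the Golgi, and GM130 remnants near ER exit sites can inflate overlap. Keep Sar1 expression short and score only cells confirmed to express it.

Endo H resistance of GluN2A would also support export, but sensitivity doesn't prove retention. GluN1 can remain Endo H sensitive even at the surface.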